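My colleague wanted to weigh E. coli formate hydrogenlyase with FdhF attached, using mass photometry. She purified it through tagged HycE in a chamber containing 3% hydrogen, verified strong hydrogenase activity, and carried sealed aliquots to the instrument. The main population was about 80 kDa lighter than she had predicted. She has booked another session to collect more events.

More events will not restore the missing mass, which matches FdhF. Purification under hydrogen protects hydrogenase activity while leaving almost none of this subunit bound, whichever instrument comes afterwards. She should repeat the preparation in air from lysis onward, keeping growth fermentative, and confirm that FdhF co-elutes with the Hyc subunits before measuring again. Only some particles will carry it. Air also damages the [NiFe] site, so she should expect weak activity and report the heavier species as an air-exposed complex.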